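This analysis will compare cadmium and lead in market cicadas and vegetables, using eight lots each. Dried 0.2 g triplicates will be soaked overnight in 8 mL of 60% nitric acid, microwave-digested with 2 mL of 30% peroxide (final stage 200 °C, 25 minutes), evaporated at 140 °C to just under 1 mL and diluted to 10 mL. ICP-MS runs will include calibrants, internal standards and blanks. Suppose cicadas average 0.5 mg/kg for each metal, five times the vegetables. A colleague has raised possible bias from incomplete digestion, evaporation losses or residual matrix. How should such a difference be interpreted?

Let's start with what reaches the instrument. At 0.5 mg/kg, 0.2 g of cicada gives us 100 ng of each metal, or 10 µg/L, against 2 µg/L for vegetables. Both are comfortably measurable. To invent that gap, we would have to lose 80% of the metal from vegetables alone, or add 80 ng to cicadas alone. Metal from the acid, peroxide or vessels would reach both groups and show in our blanks.

Could digestion do it? The overnight soak followed by nitric acid and peroxide at 200 °C is ample for this much protein, fat, chitin or cellulose. Plant silica or soil grit may survive and retain some lead, but hardly four fifths of both metals.

Next we ask what the evaporation does besides removing acid. We would worry about mercury at 140 °C, but cadmium and lead salts, including their chlorides, are effectively involatile there. Stopping near 1 mL avoids baking them onto the vessel, and the remaining acid keeps them off the walls after dilution.

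That leaves roughly 6% nitric acid, a little carbon and perhaps 0.1 to 0.3% dissolved minerals going into the plasma. These might shift the signal by something like 10 to 20%, which the internal standards largely correct. They would not correct molybdenum oxide overlapping cadmium, but at ordinary food levels and oxide formation rates that contributes far less than our 8 µg/L gap. A certified reference material would document recovery, though none of these effects approaches fivefold.

We should therefore read the difference as real: the sampled cicadas contain about five times as much cadmium and lead as the sampled vegetables, roughly 0.5 versus 0.1 mg/kg dry weight. To compare dietary exposure or apply fresh-weight limits, we would then need moisture contents and, for exposure, the amounts eaten.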